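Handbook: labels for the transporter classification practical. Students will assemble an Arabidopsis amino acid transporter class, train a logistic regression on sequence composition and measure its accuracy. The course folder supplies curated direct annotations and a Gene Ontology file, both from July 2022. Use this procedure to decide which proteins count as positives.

1. Note the ontology date. Release 2025-03-16 misclassifies the ion channel AtGLR3.3 through a faulty is_a link above GO:0004970. That link dates from 2023, so the course file lacks it and the branch needs no pruning.
2. Collect GO:0015171 and all its is_a descendants, because specific transport activities also belong to the general class.
3. Match the curated annotations to those terms, counting each protein once to avoid duplicates.
4. Skim the families as a routine check of membership, then train on the class as ordinarily propagated.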